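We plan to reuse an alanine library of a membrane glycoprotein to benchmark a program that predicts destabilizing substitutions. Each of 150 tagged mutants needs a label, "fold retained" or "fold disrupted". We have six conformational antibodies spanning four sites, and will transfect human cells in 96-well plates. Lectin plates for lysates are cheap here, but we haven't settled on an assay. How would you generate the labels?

A benchmark treats each label as a property of the thing labeled. Yet an indirect test of structure also reflects how the specimen was prepared, and a different preparation can move cases across the line even when the cutoff stays put.

For a membrane glycoprotein, lectin-captured lysate can yield many fewer "disrupted" calls than stained cells. The gap is unexplained, and the little evidence available suggests that it can be concentrated in one region. If you used those plates alone, a program that rightly predicted a fragile region could be penalized for a string of false alarms.

So don't award "fold retained" on lysate binding until it is confirmed on membrane-associated protein. Transfect duplicate plates, one for ELISA and one for flow cytometry after fixation and permeabilization. Titrate each assay against wild type into its linear range, subtract mock, and leave out mutants whose tag reads below about 40%. In both, flag possible global misfolding when all six antibodies drop below 50%.

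Run the whole library both ways, with replicates, and inspect agreement by structural region, since a good overall figure could conceal a local problem. Cytometry isn't ground truth either, so don't let it simply overrule the ELISA. Use mutants retained in both or impaired in both as your two benchmark classes, and publish the format-dependent ones as a third.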